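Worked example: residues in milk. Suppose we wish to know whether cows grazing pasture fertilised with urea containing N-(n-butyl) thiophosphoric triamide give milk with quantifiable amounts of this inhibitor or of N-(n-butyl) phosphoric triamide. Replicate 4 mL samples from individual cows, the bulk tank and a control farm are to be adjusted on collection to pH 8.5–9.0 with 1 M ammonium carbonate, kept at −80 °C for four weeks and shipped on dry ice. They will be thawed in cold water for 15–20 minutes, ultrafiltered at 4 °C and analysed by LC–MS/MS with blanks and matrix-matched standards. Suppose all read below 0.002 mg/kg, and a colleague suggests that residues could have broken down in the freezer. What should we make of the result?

For the colleague to be right, the compounds would need a route of breakdown that stays fast under these storage conditions. Their main weakness is hydrolysis of the phosphorus–nitrogen bonds, which is favoured by acid and warmth. Adjusting the milk to pH 8.5–9.0 on collection suppresses the acid-catalysed route. At −80 °C the milk is solid, microbes are inactive, and chemical and enzymatic reactions are slower by orders of magnitude than at room temperature. Four weeks is short under those conditions. Dry ice, a brief cold thaw and filtration at 4 °C leave little opportunity for loss afterwards.

Consider also how much would have to disappear. A residue of 0.01 mg/kg would have to fall by more than 80% to read below the limit, implying a half-life of roughly twelve days or less in the freezer. That is implausible here. A loss of a few percent could affect only a sample already sitting at the limit. Milk spiked and stored alongside the samples would document stability for a formal validation, but the interpretation need not wait for it.

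We should accept the result. Neither compound was present at a quantifiable level, 0.002 mg/kg or above, in the individual or bulk milk at the times sampled under this grazing regime.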